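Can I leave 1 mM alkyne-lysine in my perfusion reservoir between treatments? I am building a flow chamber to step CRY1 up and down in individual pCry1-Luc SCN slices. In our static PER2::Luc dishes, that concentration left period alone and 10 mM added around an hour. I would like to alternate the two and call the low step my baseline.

Use vehicle for your baseline. Your dishes contained a fusion of PER2, which binds CRY1, while pCry1-Luc slices retain normal PER2 and tend to respond more. Add roughly 0.7–1 h to both old responses, so expect nearly an hour at 1 mM and up to about two at 10 mM. Your proposed baseline would already be slowed, hiding part of the effect. This estimate has limited support and the fusion's role is unproven, so first perfuse both lines with vehicle and each dose, using one batch of virus.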